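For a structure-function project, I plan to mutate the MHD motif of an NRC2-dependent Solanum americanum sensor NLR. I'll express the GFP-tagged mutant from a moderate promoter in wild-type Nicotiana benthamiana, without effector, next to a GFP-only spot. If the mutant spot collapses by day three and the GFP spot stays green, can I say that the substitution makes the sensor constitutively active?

You would be changing two things: the protein and the company it keeps. A regulator moved among another organism's proteins can provoke them without being altered at all, so activity there needn't come from your edit.

The new company here is the leaf's NRC helpers, and GFP tells you nothing about how your sensor gets on with them. You could assign a gain of function to a substitution that does nothing.

An unmutated foreign sensor can activate N. benthamiana's NRCs without effector, and modest expression may not prevent it. Test the parent sensor alone in wild type and nrc2/3/4 plants. If it kills only wild type, switch to the knockout and supply an S. americanum NRC, trying NRC2 first. Parent plus helper should stay green, while parent, helper and effector together should die. Once both hold, test your mutant with that helper and no effector.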